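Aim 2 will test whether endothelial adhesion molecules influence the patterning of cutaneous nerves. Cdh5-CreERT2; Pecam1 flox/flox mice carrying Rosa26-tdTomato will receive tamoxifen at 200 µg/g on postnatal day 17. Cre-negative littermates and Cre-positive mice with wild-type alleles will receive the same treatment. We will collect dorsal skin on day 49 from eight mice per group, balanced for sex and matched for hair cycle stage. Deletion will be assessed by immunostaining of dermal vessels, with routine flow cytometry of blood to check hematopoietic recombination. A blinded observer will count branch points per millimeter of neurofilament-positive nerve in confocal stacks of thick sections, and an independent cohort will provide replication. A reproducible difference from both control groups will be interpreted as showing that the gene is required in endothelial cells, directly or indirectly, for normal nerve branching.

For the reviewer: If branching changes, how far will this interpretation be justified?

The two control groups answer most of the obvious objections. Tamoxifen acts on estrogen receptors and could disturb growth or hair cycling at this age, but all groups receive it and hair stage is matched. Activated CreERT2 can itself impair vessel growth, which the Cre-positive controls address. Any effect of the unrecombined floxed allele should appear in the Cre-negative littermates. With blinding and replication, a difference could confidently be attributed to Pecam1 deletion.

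Could the deletion that matters lie outside endothelium? That would require a cell that both recombines with this driver and normally expresses the gene. For a widely expressed receptor, I would take the possibility seriously, because any driver activity in the cells that ensheath nerves could alter branching, and neither control group would expose it. Here, however, the gene is Pecam1. Perineurial cells, Schwann cells and mural cells do not express it, so even if some of them turned on the reporter, they would have no PECAM1 to lose.

The other cells that do carry it are chiefly platelets and leukocytes. Induction on day 17 comes long after blood lineages, including the precursors of resident skin macrophages and mast cells, have separated from embryonic endothelium, and the planned cytometry will reveal appreciable recombination in blood. Effects through perfusion, permeability or leukocyte entry still begin in endothelium and fall within the words "directly or indirectly."

Provided vascular deletion is confirmed and the blood is essentially unrecombined, I would accept the interpretation as written. The aim should proceed as proposed.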